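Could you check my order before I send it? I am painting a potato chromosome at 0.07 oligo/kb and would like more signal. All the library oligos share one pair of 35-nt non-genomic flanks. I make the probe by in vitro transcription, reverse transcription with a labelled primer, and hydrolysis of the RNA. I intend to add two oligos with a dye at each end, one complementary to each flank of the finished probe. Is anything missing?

Your order is complete. Two secondary oligos leave sites unfilled when the probe is a double-stranded PCR product, because both strands reach the chromosome and display four different flanks between them. Your reverse transcription and RNA hydrolysis leave only one strand, so there are just two flank sequences to cover.

Buy the two you planned, with the same fluorophore as your primer. Hybridize them together with the probe and wash normally. They already allow the maximum of five dyes per strand, and their reverse complements would have no probe flank to bind.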